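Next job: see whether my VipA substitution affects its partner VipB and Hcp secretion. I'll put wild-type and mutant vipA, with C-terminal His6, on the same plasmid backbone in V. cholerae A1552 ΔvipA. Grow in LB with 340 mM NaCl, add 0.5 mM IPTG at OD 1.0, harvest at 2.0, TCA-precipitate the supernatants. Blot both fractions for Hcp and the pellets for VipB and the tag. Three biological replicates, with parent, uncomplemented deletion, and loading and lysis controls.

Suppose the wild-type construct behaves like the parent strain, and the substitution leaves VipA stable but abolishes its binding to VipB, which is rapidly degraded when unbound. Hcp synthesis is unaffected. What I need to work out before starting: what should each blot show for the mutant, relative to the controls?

I'll start with what each band measures. The tag blot reports how much VipA is present, whether or not it works. The VipB blot reports the balance of synthesis and degradation. Supernatant Hcp reports protein outside the cells, however it got there. Without VipA–VipB binding, the contractile sheath cannot form, so Hcp should be made but not fired out.

Could I see supernatant Hcp with no secretion at all? Lysis would release it, and TCA would concentrate it. However, mimicking wild-type secretion would take appreciable lysis, which is unlikely in growing cultures harvested at OD 2.0. My lysis marker would reveal it, and the uncomplemented deletion shows me the background. A faint trace would therefore not mean residual function.

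Could something hide a real signal? The tag or late induction might compromise complementation, but the wild-type construct behaves like the parent under the same conditions, which settles that. Could VipB made before induction linger and mask its instability? It had no VipA to bind then and is rapidly degraded, so little should remain. If the substitution did nothing, I would see VipB and secretion restored, so the outcomes are easy to distinguish.

For the mutant, I expect a VipA-His6 band about as strong as that from the wild-type construct, with no tag band in the parent or deletion. VipB should be faint or undetectable, as in the deletion, and clearly present in the parent and wild-type complement. Pellet Hcp should be present in every strain, at similar levels or somewhat higher where it is retained. Supernatant Hcp should be absent or at background for the mutant and deletion, and strong for the parent and wild-type complement. Loading controls should be even, and the cytoplasmic lysis marker should stay in the pellets. The mutant will look like the deletion, except that it contains VipA.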